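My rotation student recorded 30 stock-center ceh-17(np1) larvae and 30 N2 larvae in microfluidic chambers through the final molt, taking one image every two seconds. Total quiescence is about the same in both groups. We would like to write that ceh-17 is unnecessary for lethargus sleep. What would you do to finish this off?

Hold that conclusion. This stock carries fln-2(ot611), and that allele or another background variant masks a quiescence deficit, however many worms you record. Genotype fln-2 in mutants, controls and crossing males. Backcross to verified wild type, keeping np1 and losing ot611, then record wild type, stock and outcrossed animals together. Meanwhile, model sleep bout duration against preceding motion duration, genotype and their interaction, with worm as a random effect. The normal lengthening of sleep after longer activity is impaired in both mutant backgrounds, so your current images may expose what totals miss.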